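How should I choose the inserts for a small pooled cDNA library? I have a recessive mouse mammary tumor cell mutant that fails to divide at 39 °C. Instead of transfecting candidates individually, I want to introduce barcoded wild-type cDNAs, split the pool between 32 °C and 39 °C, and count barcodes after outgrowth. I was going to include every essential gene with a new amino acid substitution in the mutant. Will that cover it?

No. Add genes with truncating variants and remove the essentiality requirement. A pool can only enrich a cDNA you put into it, and your rules exclude a lost gene that cells need only when hot. DIAPH3 in mouse FM3A is the established example. Without it, cells divide normally at 32 °C and turn multinucleate at 39 °C, with no such surge at 37 °C. Nobody knows how many genes behave this way.

Start from homozygous missense, nonsense and frameshift changes that the parent lacks. If space is tight, take genes from across cell division, without insisting on a particular stage. Include barcoded empty vectors, and retest enriched cDNAs individually at both temperatures.

For a hit with a truncation, blot cool-grown mutant and parent using an antibody upstream of the break. No protein suggests a null, whereas a fragment might itself be sensitive to heat. To show that loss is enough, make a parental knockout at 32 °C and look for temperature sensitivity that cDNA reverses. Widen the insert list before you order the library.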